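Anyone deleting a gene from cultured macrophages would expect the resulting clones to reflect how well the editing worked. For the ion regulator WNK1, however, they tend all to keep a working copy, probably because cells lacking it die during cloning.

Similarly, Streptococcus agalactiae left to adapt to defined medium can become enriched for mutants in a regulator of fatty acid synthesis, possibly because the medium lacks fatty acids. In both cases, preparation decides which cells get studied.

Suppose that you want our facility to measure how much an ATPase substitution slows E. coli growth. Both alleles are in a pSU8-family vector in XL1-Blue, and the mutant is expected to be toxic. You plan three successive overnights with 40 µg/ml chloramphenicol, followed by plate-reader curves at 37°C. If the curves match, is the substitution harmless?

Your measurement follows a long spell of growth under strain, which favours whichever variants cope best. Like cloning or adaptation, those overnights could replace the cells you meant to test, making the substitution seem milder than it is.

Matching curves would therefore not settle it. In these vectors, chloramphenicol can select for the host element IS10 landing just ahead of the cat gene, probably raising resistance in struggling cells. The backbone gains 1.3 kb while the insert is unchanged. Please bring fresh transformants, selected and grown at about 10 µg/ml, with an untransformed control showing that this dose suffices. After the run, digest the plasmids and compare their backbones with your starting DNA.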